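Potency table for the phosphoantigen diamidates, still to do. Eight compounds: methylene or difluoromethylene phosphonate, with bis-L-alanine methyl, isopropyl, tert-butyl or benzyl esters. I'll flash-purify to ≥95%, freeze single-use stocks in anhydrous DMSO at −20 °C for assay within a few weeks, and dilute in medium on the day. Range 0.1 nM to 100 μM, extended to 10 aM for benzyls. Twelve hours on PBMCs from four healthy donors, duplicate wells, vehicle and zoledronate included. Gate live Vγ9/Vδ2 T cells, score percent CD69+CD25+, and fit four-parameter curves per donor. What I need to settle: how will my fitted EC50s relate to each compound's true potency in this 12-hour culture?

Let's first ask whether breakdown in storage could reorder the compounds. A twofold EC50 shift needs about half the material lost. Diamidate hydrolysis requires water and is helped by acid or enzymes, so a few weeks frozen in dry DMSO, thawed once, should cost very little. Cleavage during culture is different: ester processing and uptake are part of the 12-hour potency we want.

Then we check the bottom of the benzyl series. In an assumed 200 µl well, 10 aM is roughly 1,200 molecules, far fewer than there are cells. Those wells should sit at baseline. Tip carryover could create apparent activity over so many dilutions, so we change tips at every step and confirm any subpicomolar response with an independent series.

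We should therefore expect the fitted EC50s to be fair estimates of each prodrug's potency in this culture, with large differences reflecting structure. Benzyl esters will probably be most potent and the slowly cleaved tert-butyl esters least. We can report geometric means across donors, giving bounds where a plateau is missing and excluding toxic top doses. These values combine entry, unmasking and signaling, so they do not measure butyrophilin affinity.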